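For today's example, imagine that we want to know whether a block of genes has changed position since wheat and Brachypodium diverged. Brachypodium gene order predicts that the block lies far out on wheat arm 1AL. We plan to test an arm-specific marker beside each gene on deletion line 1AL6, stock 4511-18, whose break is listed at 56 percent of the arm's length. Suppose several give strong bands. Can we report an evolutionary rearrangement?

You can see the tempting argument. The outer arm is gone, the bands remain, and so the genes must have moved inward. But this particular line holds on to some markers from the outer arm. Line 1AL3, broken farther out at 0.61, lacks markers that 1AL6 still has. Your genes could be just where Brachypodium predicts, and you would be reporting a property of one stock as evolution.

So earn the positions first. Take about ten genetically mapped markers, mainly distal ones, and ask whether losses in your 1AL1, 1AL6 and 1AL3 nest as their breakpoints predict. Include normal wheat, wheat without 1AL and a control for DNA quality.

Then read your genes from 1AL1 and 1AL3. If both amplify, the gene is inside 0.17. If only 1AL3 does, it lies between 0.17 and 0.61. If neither does, it is distal, and your conflict disappears. One stretch that looks distal by synteny does fall in the middle bin, so real disagreements exist. Pursue a rearrangement only for genes that these two lines place proximally.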